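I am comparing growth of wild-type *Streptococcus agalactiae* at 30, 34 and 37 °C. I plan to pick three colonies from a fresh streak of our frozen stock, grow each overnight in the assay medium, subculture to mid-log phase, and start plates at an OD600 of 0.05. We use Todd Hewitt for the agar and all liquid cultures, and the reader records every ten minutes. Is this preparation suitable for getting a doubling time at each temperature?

Yes, go ahead as planned. Preculturing this species in the assay medium becomes a concern when that medium is chemically defined. There, mutants of *fabT*, which encodes the repressor of fatty acid synthesis, can become a substantial part of the population within one to three overnights. For such an assay, you would preculture in Todd Hewitt, wash, transfer at the last moment and sequence the gene. Your cells stay in Todd Hewitt throughout, where this selection has not been seen, so you have no reason to add washes or sequencing.

Keep the three colonies separate as biological replicates. Grow each subculture to an OD600 of about 0.4 and dilute it into broth already at the test temperature. Include uninoculated wells as blanks, and use the same volume and lid in every run.

Subtract the blank, plot ln(OD) against time, and fit the straight portion after the cells have settled at the new temperature. The doubling time is ln(2) divided by that slope. Report the mean and spread across colonies, with lag listed separately.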